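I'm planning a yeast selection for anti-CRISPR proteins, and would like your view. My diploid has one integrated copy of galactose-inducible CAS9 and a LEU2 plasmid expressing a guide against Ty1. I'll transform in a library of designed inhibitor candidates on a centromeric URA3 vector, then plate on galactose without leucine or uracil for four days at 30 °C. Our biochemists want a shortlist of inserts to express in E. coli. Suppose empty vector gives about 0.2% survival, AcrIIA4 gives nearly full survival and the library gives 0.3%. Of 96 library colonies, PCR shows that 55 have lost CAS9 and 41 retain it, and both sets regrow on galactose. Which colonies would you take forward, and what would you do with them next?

Start with your two survival rates. If empty vector gives 0.2% and the library gives 0.3%, about two thirds of library colonies would have appeared without any inhibitor. That is roughly 64 of your 96, although a small error in either rate would change the estimate considerably.

A colony tells you only that its founder escaped lethal cutting. An inhibitor can achieve that, but so can losing CAS9, mutating it, damaging the guide or weakening induction. Mutation of the target is not a serious concern, because Ty1 offers many sites. Nor is the selection fundamentally broken, since AcrIIA4 rescues nearly everything.

The 55 colonies without CAS9 already have an explanation. A diploid can readily shed a single integrated copy through recombination or chromosome loss, so their inserts are unlikely to be better than random picks.

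The other 41 are more promising. Taken literally, the arithmetic suggests about 32 real rescues among them, but there could be far fewer. PCR detects a stretch of DNA even when the gene is inactive, and growth without leucine requires the marker without requiring a working guide. Regrowth on galactose adds little, as the colonies lacking CAS9 pass that test too.

What separates an inhibitor from these escapes is whether protection travels with the insert. Sequencing CAS9 would miss guide and host defects, whereas moving the library plasmid into fresh cells leaves them all behind. With only 41 candidates, that is much cheaper than purifying false hits.

I would recover the URA3 plasmids from those 41, retransform them individually into the unselected parent strain, and measure survival on galactose relative to glucose alongside empty vector and AcrIIA4. Sequence and hand over the inserts that rescue far above background, after checking by immunoblot that Cas9 is still induced. I am confident this will remove the inherited escapes, though the number of hits is uncertain, and direct inhibition remains for your biochemists to establish.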